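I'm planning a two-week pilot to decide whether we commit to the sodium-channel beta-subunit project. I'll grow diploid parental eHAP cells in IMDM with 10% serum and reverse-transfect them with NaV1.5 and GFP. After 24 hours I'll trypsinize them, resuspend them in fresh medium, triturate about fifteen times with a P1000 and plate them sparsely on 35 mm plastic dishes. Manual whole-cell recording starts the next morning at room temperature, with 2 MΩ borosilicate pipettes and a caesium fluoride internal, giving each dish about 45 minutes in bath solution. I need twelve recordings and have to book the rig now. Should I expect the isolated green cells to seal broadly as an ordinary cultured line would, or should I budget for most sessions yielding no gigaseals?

A gigaseal needs clean, healthy membrane and a clean pipette, so a forecast of widespread failure would need something in this preparation that spoils one of them. Trypsin cleaves surface proteins, and fifteen passes through a P1000 can injure some cells. However, this is ordinary dissociation, followed by a night of recovery in fresh medium, and badly damaged cells will mostly fail to attach. Transfection reagent can also make membranes fragile, but replating removes most of it well before recording.

Serum proteins can foul a pipette tip, but the cells are recorded in bath solution, and nothing in IMDM is an established obstacle to sealing once it has been exchanged. Plastic dishes are routine for patching. Assuming the usual tissue culture surface, they should hold this adherent line overnight. Sparse plating may slow growth, but it also gives accessible cells without electrical coupling to neighbours. Forty-five minutes at room temperature is a normal working life for a dish.

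The internal solution does more than block potassium currents. Its fluoride can precipitate with bath calcium at the tip, but in practice fluoride generally helps seals form and last, which is one reason it is standard for sodium currents. It can shift gating over time, which bears on later comparisons of beta subunits without threatening the seal.

That leaves the cells themselves. eHAP cells are fairly small, so a 2 MΩ tip may be somewhat less forgiving than a finer one, but diploid cells are larger than haploid ones and that resistance is conventional for NaV1.5. Their leukaemic origin gives no reason to expect an unsealable membrane. Heavy expression can leave the brightest cells unhealthy or hard to clamp, as it can in any transfected line.

Expect the isolated green cells to seal broadly as an ordinary cultured line would. Confidence is fairly high, although this is an inference from the preparation and not a measured success rate. Assuming a typical two to four usable recordings per day for a practised operator, twelve would take three to six rig days, so book about six within the fortnight.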